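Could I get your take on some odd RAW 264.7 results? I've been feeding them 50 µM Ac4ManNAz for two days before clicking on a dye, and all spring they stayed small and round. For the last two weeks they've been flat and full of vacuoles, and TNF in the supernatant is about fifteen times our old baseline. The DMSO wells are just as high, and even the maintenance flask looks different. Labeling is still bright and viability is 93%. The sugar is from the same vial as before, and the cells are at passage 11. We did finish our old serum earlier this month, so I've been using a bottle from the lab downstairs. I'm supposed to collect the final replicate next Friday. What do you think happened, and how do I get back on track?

My bet is the borrowed serum, most likely endotoxin in it. Flat, vacuolated cells making that much TNF are activated, and the DMSO wells and maintenance flask clear the sugar.

Thaw an early vial today into fresh medium with low-endotoxin serum, ideally your old lot. Once the cells settle, split some into each serum and compare TNF after overnight culture. Test for mycoplasma too. If both sera give high TNF, replace the other shared reagents. Heat inactivation won't remove endotoxin, and I wouldn't rescue the current cells, since their responses can stay altered.

Start labeling by Wednesday for Friday's collection, provided morphology and TNF are back to baseline. Otherwise, delay a week so the replicate is comparable. Set aside data collected since the switch, and reserve whichever serum lot passes.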